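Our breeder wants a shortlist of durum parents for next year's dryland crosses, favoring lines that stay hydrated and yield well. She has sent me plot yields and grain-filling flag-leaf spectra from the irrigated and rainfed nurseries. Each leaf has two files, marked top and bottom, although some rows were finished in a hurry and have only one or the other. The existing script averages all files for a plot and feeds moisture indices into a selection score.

First I must split the files by face and find out which inputs change when a leaf is turned over. Otherwise a line scanned mostly from below could earn a place in the crossing block through handling alone.

I know which way to expect the error. Seen from beneath, wheat flag leaves give higher near-infrared reflectance and lower reflectance near 1600 nm, inflating (R860 − R1600)/(R860 + R1600). The deep water bands near 1400 and 1900 nm tell the opposite story, being darker from above. So the inflation is probably a matter of leaf construction or composition, and I should not reward it as hydration.

Using the complete pairs, I'll draw the average bottom-minus-top spectrum for each nursery and mark where each index samples it. Then I'll take within-leaf differences for every index, average them by plot, and test whether they differ from zero and between nurseries. I'll also check that each index responds to water regime. A correction learned under irrigation may be wrong in rainfed plots, so I won't patch the hurried rows with a constant.

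Next I'll invert PROSPECT, adjusting the model's leaf properties until it matches each spectrum, and extract equivalent water thickness. This should show little or no face bias. If the same tests confirm that, it becomes my hydration trait and the hurried rows stay in. Otherwise I'll compare lines within a single face.

For yield prediction, I'll build separate top and bottom models and evaluate them on held-out lines. Bottom spectra may predict better despite their misleading wetness, and canopy spectra could be better still, but support for that is limited.

Finally, I'll request (fresh mass − dry mass)/area on a subset of scanned leaves at the next sampling. Until then the shortlist is provisional, and I'll flag any parent whose place depends on the old averaging.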